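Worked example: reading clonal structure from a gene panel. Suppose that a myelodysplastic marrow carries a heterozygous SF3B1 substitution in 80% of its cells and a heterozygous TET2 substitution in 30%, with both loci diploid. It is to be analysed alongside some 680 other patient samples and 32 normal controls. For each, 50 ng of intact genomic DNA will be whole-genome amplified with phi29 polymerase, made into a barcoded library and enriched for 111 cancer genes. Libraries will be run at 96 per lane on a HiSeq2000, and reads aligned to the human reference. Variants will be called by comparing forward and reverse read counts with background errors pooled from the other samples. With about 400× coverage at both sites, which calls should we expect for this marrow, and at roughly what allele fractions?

A heterozygous mutation at a diploid locus occupies half the alleles of the cells carrying it. The starting fractions are therefore 40% for SF3B1 and 15% for TET2, or about 160 and 60 of 400 reads.

Whole-genome amplification could skew these fractions or introduce errors. However, 50 ng contains roughly 15,000 copies of each locus, so random differences in amplification largely average out. Serious allele dropout belongs to inputs of a few cells or degraded DNA. Phi29 also proofreads, and even an early error would begin on only one template among thousands, far below either signal.

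The pooled background deserves a thought because SF3B1 hotspots recur in myelodysplasia. If roughly 15% of samples carried the same substitution at 35%, the apparent error rate would be about 5%. Clear carriers are best excluded from the pool to preserve sensitivity to small clones, but a 40% variant supported on both strands should still stand out.

Both substitutions should be called, SF3B1 at about 40% and TET2 at about 15%, with read sampling alone giving rough 95% ranges of 35–45% and 11–19%. Doubling these fractions recovers approximately 80% and 30% of cells.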